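A weakness common to several measurements can make them err in unison. Two inhibitors of a fungal enzyme can both suggest that it matters little, while deleting it causes a severe defect. Possibly too little of either drug stays inside the cell.

Similarly, a fluorescent cargo released by biotin can suggest sluggish protein export in long-starved cells when other assays find none. Release itself is possibly slow, which would affect any cargo held that way.

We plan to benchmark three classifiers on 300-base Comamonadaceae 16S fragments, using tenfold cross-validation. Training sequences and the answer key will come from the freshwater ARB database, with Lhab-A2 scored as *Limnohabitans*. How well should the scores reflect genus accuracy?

The methods and their judge have one source, so its mistakes can be marked correct.

- The classifiers correspond to the drugs or cargoes.
- The database corresponds to drug entry or cargo release.
- A rebuilt key corresponds to the independent assay.

Scores may flatter the classifiers. Lhab-A2 appears to blend *Limnohabitans* with *Polaromonas* relatives, so repeating its label can earn credit for the wrong genus.

Rebuild the key first. Add near-full-length cultured sequences from every neighbouring genus, remove the gaps, and realign references and test sequences together with MAFFT. Build trees at full length and at 300 bases. Score genera only for groups supported at both lengths, and score the rest by family.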